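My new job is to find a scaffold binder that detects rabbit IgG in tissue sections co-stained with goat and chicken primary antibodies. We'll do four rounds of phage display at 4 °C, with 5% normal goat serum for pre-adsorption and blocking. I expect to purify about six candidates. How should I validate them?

It's tempting to cross off everything the library has been adsorbed against. But adsorption on a mixture can spare clones that recognise both the target and a related component, possibly because that component is obscured by its neighbours.

Listing goat serum's proteins by fold, I immediately reach goat IgG. I don't know that cross-reactive clones will survive here. If they do, they'll light up the goat primary too, and I'll see colocalisation that isn't there.

Purified goat IgG therefore comes first, even though it was in the blocker. I'll watch serum-only ELISA wells after each round for high background. Each candidate gets identical titrations against rabbit and goat IgG, halving from 10 µM to about 0.08 µM, and further if still saturated. Chicken IgY follows because it's in the samples, with albumin at the top concentration and the parent scaffold across the panel. I'll choose on Kd(goat)/Kd(rabbit) and drop anything close to one.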